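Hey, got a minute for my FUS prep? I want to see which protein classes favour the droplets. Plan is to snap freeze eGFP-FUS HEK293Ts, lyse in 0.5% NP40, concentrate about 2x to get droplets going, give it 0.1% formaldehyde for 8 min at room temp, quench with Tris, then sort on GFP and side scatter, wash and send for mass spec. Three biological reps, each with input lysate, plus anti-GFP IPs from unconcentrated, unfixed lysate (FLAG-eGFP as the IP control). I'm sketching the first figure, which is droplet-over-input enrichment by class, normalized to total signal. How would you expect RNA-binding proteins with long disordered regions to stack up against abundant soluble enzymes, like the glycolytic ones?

The first thing I'd weigh is whether the droplets survive sorting, since dilution in sheath fluid dissolves unfixed condensates. Your 0.1% formaldehyde is mild, but it is still roughly 33 mM, and densely packed proteins and RNA crosslink much more readily than dispersed ones. Some weakly bound clients will wash out, but the FUS-rich network should hold, and your GFP and scatter gate selects particles that survived.

Could fixation instead trap enough abundant enzyme to flatten the contrast? Some will be caught, but a protein that merely occupies the droplet's liquid has no concentration advantage, while FUS partners are concentrated many times over. Brief fixation followed by sorting and washing should preserve that difference. Abundance alone won't help the enzymes, because you divide by input.

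I'd expect RNA-binding proteins with long disordered regions, such as hnRNPs, EWSR1, TAF15 and several DEAD-box helicases, to sit clearly above zero on a log droplet-over-input plot, recruited through RNA and multivalent protein contacts. Glycolytic enzymes should be detectable but mostly below zero, with perhaps an exception among those that bind RNA. Since you normalize to total signal, that means a smaller share of droplet protein, which need not imply physical exclusion. Leave eGFP-FUS out of the class summary and normalization, since you sorted on it.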